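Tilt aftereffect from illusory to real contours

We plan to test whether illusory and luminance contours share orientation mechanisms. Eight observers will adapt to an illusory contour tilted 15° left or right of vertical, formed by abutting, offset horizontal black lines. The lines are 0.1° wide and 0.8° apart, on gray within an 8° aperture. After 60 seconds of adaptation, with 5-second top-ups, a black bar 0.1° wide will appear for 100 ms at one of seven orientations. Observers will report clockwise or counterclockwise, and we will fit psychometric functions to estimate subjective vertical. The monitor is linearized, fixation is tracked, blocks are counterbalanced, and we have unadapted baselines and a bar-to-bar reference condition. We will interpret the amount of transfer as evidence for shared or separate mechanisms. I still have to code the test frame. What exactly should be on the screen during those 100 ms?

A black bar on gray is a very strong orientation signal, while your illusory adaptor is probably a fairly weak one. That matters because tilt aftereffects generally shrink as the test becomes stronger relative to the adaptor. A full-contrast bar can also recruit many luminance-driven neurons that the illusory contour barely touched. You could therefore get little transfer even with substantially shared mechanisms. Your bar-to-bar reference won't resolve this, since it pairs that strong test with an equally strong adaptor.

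But is strength the only thing that changes between adaptor and test? The adaptor fills the aperture with horizontal lines, and a bar on gray removes them all. If adaptation is partly specific to its surroundings, that change alone could hide transfer, and dimming the bar would not restore them. Your reference would not reveal the loss, because its background stays the same throughout.

I would keep the bar black and draw it over continuous horizontal black lines, 0.1° wide and 0.8° apart, on the same gray and within the same 8° aperture. These lines will also make it stand out less. Leave out the offsets, or the test will contain an illusory contour of its own.

Run the bar on gray of equal mean luminance as a comparison, and give each background its own unadapted baseline so that any fixed bias from the lines cancels. If transfer appears among the lines but not on gray, the gray result reflects the display and cannot be read as evidence for separate mechanisms.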